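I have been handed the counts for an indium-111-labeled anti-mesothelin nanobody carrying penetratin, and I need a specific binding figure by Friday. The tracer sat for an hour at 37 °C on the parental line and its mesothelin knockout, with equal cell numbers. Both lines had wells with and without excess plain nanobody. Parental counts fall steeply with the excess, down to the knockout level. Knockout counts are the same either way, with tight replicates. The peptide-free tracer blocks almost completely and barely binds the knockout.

I should subtract blocked from total binding on the parental cells and report that as specific binding.

The penetratin did make me pause. With a cell-penetrating peptide attached, excess plain nanobody can displace some tracer that was never on the receptor. Ordinary subtraction then credits the receptor with too much. That problem shows itself as a fall in counts when blocker is added to receptor-negative cells, and I would have to deduct that fall.

My knockout wells were run both ways and did not move, so there is nothing to deduct. The blocked parental wells also land at the knockout level, which supports complete competition and similar backgrounds.

I will convert the counts to percent of added activity for the same cell number and take the difference between the two parental means. Its standard error is the square root of the sum of their squared standard errors. Dividing the difference by total parental binding gives the specific fraction. The knockout values can go beside it in Friday's table.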